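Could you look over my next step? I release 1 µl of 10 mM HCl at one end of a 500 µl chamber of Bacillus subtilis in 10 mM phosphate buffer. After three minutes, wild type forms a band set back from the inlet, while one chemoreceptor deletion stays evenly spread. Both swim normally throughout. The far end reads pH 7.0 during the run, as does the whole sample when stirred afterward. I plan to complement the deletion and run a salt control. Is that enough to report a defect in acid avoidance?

Yes, provided those controls behave as expected. Band assays can mislead when the added acid lowers the pH of the whole chamber. A missing band could then reflect behavior in acidified medium, and you would need to film the first seconds around a tiny sustained source to judge gradient sensing.

Your pH readings rule out that situation. The mixed dose is 10 mM × 1/501, or about 0.02 mM, against 10 mM buffer, and the background stays at 7.0. Your cells are meeting a local gradient in otherwise unchanged medium, so carry on with the band assay.

Run wild type, the deletion and the complemented strain from independent cultures at matched density. Include a motile, nonchemotactic strain, and substitute 10 mM NaCl for the acid in parallel chambers. Score coded images at the same three-minute mark.

If complementation restores the band and salt produces none, report that the receptor is required for acid avoidance under these conditions. Whether it detects protons directly is a separate question.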